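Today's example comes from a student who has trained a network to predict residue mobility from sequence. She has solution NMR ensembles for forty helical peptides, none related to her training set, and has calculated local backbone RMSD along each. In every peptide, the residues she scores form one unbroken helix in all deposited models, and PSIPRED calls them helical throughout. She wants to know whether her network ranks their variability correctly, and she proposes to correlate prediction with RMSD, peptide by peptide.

Before we approve, ask what else could earn her a positive correlation. In a typical folded protein, loops vary more than helices and strands, so a network could score well just by recognizing loops. There we would require it to beat a rule that ranks predicted coil above strand above helix.

Now look at her residues. They are all helical, both in the models and by prediction. The rule would give each the same value, and a constant cannot rank anything. Its correlation would not even be defined. Differences between structural classes cannot be supplying her signal, so her plan is the right one.

She should calculate Spearman's correlation within each peptide, giving ties their average rank, and report the median with a confidence interval obtained by resampling peptides. As always, she should plot the profiles, which will show whether the agreement extends beyond the helix ends. A clearly positive result means that her network ranks local ensemble variability within these helices. To discuss how far or how fast the residues move, she would need further evidence, such as relaxation data.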